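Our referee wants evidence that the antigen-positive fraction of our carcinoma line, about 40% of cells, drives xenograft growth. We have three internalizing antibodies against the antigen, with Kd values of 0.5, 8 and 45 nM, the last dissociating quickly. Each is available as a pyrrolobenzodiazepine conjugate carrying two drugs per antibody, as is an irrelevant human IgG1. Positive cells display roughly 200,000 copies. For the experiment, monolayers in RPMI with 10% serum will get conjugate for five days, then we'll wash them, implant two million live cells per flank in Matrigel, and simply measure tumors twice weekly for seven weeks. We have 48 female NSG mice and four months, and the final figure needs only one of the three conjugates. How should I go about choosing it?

What I need from this conjugate is to remove the positive cells and leave the negative ones healthy. The tightest binder is the obvious choice, so I should ask whether binding can be too tight here. High affinity improves capture and retention, but in a tumor it can trap antibody near vessels and leave deeper cells untouched. My treatment happens in a monolayer, though, and is washed off before implantation. There is no tissue to penetrate, so weaker binding gains me nothing there.

Could 200,000 copies and a very potent drug make affinity irrelevant? All three might kill, but at an illustrative 1 nM of free conjugate, equilibrium occupancy would be about 67%, 11% and 2%. The weaker binders would need higher concentrations for equal delivery, inviting more nonspecific uptake, and the 45 nM antibody may let go before it internalizes. They are also likelier to spare dimly positive cells that could repopulate the graft.

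Dose cuts both ways too. Too little leaves positive cells, while too much risks released pyrrolobenzodiazepine damaging negative neighbors over five days. Those cells could count as live yet grow poorly, mimicking the result the referee wants, and the irrelevant conjugate would not fully control for that. But this risk follows the amount of drug processed, which I can lower through concentration, so it gives me no reason to prefer a weaker antibody. Comparing all three in mice would only thin my groups to answer a question about killing in a dish.

I'm confident in choosing the 0.5 nM conjugate. I'll run a short titration in the mixed culture to find the lowest dose that depletes positive cells while the negative survivors still proliferate. Then I'll compare it with the dose-matched irrelevant conjugate and vehicle, at 16 mice each, which fits comfortably within four months.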